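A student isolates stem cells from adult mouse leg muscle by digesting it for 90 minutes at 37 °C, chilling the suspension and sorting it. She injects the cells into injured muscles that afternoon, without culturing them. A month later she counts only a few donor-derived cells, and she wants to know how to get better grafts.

**Why can uncultured cells already be impaired?**

Digestion itself activates the stress kinases p38 and JNK, promoting premature activation and death and reducing engraftment. Chilling afterwards comes too late.

**What should she add, and when?**

She should inhibit both kinases from harvest through sorting, using 10 µM SB202190 plus 2.5 µM SP600125. One-tenth strength serves for the harvest buffer and washes.

**How should she digest?**

She should stop at about 40 minutes. Halfway through, she should move released cells into ice-cold buffer containing both inhibitors and give the remaining fragments fresh digestion solution.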